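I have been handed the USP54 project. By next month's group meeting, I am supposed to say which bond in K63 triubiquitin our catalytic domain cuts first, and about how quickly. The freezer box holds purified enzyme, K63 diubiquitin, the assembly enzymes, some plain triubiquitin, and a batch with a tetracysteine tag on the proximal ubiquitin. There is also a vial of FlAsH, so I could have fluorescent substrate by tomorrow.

I need a marked end to tell the bonds apart, but that vial is the wrong way to get one. FlAsH impairs USP54. I would see slow cleavage, add enzyme until the gel looked right, and bury the artifact. I have no correction factor, and desalting might not help, since it is unclear whether free or bound dye is responsible. I will rebuild the chains for TAMRA–maleimide, and get a rough rate from the plain ones meanwhile.

First I need an acceptor ubiquitin with its last glycine replaced by a short tail carrying one cysteine, so it can only sit in the proximal position. I will incubate a tenfold excess of it with 180 µM K63 diubiquitin, E1, UBE2N/UBE2V1 and Mg-ATP at 37 °C. Once the diubiquitin is gone, I can isolate the trimer by cation exchange.

Labeling takes 1.1 equivalents of TAMRA–maleimide in PBS with 1 mM TCEP, for an hour at room temperature. I will quench with 5 mM DTT, dialyze, and finish with size exclusion.

I must let the plain chains decide the enzyme concentration, then run both substrates identically and compare them by Coomassie. If the labeled one lags, tagged chains without dye and plain chains with free dye should help me find out why.

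My starting conditions will be 300 nM USP54 and 3 µM substrate in PBS with 5 mM DTT at room temperature. I will sample from 1 to 60 minutes, making sure to catch low conversion, run 4–12% Bis-Tris gels, and scan before staining. Early fluorescent monomer with dark dimer means a cut beside the proximal ubiquitin, which is what I expect. Early fluorescent dimer means a distal cut.

Finally, I will fit the fraction of trimer left to exp(−k_obs·t) and present that as an apparent rate.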